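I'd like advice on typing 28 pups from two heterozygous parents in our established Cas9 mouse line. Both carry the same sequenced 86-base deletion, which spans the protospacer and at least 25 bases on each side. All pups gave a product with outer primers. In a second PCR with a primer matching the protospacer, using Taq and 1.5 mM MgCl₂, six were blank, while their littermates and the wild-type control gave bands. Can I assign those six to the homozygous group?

Taq can extend a wild-type primer on a small-indel allele because most of the binding site survives. Such alleles call for testing hotter annealing and roughly 0.8–1.0 mM MgCl₂ on known mutants, since what works differs between labs. Your deletion removes the whole binding site, however, and it is the only mutant allele in this cross. Keep your current conditions and assign the six as homozygous. As a routine check, look at the outer PCR gel, where each should show only the product that is 86 bases shorter.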